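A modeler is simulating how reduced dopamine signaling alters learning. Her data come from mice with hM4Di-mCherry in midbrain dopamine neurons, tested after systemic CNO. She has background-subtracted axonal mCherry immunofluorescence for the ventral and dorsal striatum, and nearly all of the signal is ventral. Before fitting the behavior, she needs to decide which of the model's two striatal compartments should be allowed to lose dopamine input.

Start with how the signal arises. In a given region, let A be the amount of axon from transduced neurons, r the receptor per unit of axon and g the staining gain. Approximately, S = g × A × r. With identical processing,

S(dorsal)/S(ventral) = [A(dorsal)/A(ventral)] × [r(dorsal)/r(ventral)].

The signal ratio equals the projection ratio only if receptor loading is equal. Antibody amplification raises g, which cancels. Meanwhile, inhibition at the cell body can reduce output along an axon even when its r is near zero. A faint dorsal signal thus cannot justify fixing dorsal inhibition at zero.

She needs a measure of A that does not depend on r, which an unfused reporter provides. She should use animals matched for serotype, promoter, titer, volume, coordinates and expression time, confirm similar cell-body labeling, including any nigral spread, and process the sections identically. Every compartment that reporter reaches should be allowed to lose input.

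Evidence for unequal loading is only qualitative and supplies no correction factor. The size of each loss requires release measurements with and without CNO. With her present data, both parameters should stay free.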